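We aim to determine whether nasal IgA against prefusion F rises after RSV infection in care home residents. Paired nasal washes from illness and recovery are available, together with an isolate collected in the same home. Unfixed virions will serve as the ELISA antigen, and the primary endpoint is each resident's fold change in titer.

ELISA plates are customarily coated overnight at 4 °C, but many RSV clinical isolates deteriorate faster there than at 20 °C. A sensitive isolate may lose around half its prefusion signal in a day with no drop in total F, which could obscure a real rise in IgA.

Our default will therefore be one to two hours of coating in PBS at 20 °C, followed directly by blocking and testing. Brevity matters because prefusion F declines at this temperature too.

These conditions are provisional, since little is known about plate-bound virions. Before using any washes, we will compare both temperatures at baseline, 12 hours, 24 hours and the planned coating time, counting any cold purification as exposure. Triplicate wells will provide background-subtracted signals for AM22 (P, prefusion F) and palivizumab (T, total F). Relative retention will be P/(P + T) divided by its baseline value.

We will adopt the condition with the highest retention and adequate total signal. Both antibodies will appear on every study plate, and their readings will accompany the reported fold changes.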